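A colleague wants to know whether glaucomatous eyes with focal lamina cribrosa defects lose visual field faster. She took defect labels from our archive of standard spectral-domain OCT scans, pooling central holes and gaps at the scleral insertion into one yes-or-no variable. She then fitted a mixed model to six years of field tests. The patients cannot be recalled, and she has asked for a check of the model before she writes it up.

Revisit the defect variable before the model. Standard OCT detects one polarization component, and scleral birefringence can shift light out of it, making an attached laminar edge look detached. Some eyes labeled as having defects may therefore be intact, which could distort the difference in progression. Rereading adjacent slices or en face views will not help, because the false gap can appear there too.

Settling this would require seeing whether each gap survives polarization-independent imaging, which sums two orthogonal channel intensities as |E1|² + |E2|². Your archive cannot supply that.

Instead, code central holes and marginal gaps separately. Refit repeatedly, relabeling a growing share of the eyes with only marginal gaps as defect-free, and report where the conclusion changes, if it does. Most gaps are probably real, but the artifact rate is too poorly known to correct for. An association that depends on two or three such eyes is fragile.

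In the paper, name the scanner and describe marginal gaps as suspected defects for which birefringence artifact could not be excluded.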